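The chick retina preparation I've been reading about is meant to record normal responses to light on an electrode array. Apparently even the outline of the piece matters. Corners tend to set off a spreading electrical disturbance that suppresses those responses, probably because of small injuries. What I take from it is that getting live tissue into measurable form can itself be a stimulus.

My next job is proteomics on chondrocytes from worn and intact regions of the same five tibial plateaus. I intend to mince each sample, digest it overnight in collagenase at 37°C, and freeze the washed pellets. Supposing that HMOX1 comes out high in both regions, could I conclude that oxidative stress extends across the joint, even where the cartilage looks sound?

My equivalent of cutting the retina is the digest, which both regions would go through alive. The mechanism differs, but again the preparation could supply the finding. Isolation alone raises chondrocyte HMOX1 by about two orders of magnitude, so I'd see high values in both even if neither was stressed in the patient. I couldn't draw that conclusion.

There's no corner for me to round off, as the matrix has to go, and a brief digest with translation blocked leaves signalling and degradation active. But I don't need responsive cells. I'll fix the fresh fragments in 0.1% paraformaldehyde for 2 hours at 4°C, wash in PBS, and only then use pronase and collagenase. That still releases cells and gives about 7,000 proteins. I'll judge HMOX1 from those samples, treating them as an approximation of the joint.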